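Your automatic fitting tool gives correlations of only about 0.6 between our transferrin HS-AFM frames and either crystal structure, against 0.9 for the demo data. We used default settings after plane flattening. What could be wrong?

My best bet is that the default tip is sharper than yours. Transferrin is only about 10 nm long, so the tip strongly affects its image, and equally poor scores for both structures suggest a problem unrelated to conformation. Compare one clean frame with its fitted simulation and check these in order.

1. If the real particle is wider but similarly tall, adjust the tip. Try radii from 1 to 8 nm, then use one value for both structures.

2. If the frame contains neighbours or much background, crop to one molecule with a small margin. Flatten line by line with particles masked, set the substrate to zero and apply a Gaussian blur of about one pixel.

3. If the size or orientation is clearly wrong, check the imported pixel size, remove extra protein copies from the structure file, and search all orientations in steps of about 10 degrees before refining.

4. If the particle is streaky or changes outline every frame, it is probably moving. Motion between scan lines leaves ragged edges that a static model cannot match, which lowers the score and can favour the wrong structure even with the right tip. Scan faster, reduce the force or try aminosilane-treated mica.

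If scores stay low, align and average five to ten similar frames. A large improvement points to noise or motion. Real frames may never match the demo, and the cleft closure is subtle by AFM, so test known apo and iron-loaded samples before assigning states.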